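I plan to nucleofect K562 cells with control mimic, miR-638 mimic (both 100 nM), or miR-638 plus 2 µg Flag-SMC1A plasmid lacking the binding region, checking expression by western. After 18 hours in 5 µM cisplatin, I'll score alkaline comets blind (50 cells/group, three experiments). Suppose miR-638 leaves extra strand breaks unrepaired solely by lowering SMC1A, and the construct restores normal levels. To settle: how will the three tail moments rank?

Only the rescue group receives plasmid, so could that DNA shift the tail moment by itself? It would have to stain as tail material or appreciably damage the cells. Even several thousand copies per cell amount to roughly 1% or less of the genomic DNA, so the direct contribution is negligible. As for damage, 2 µg is a routine load that K562 cells tolerate well, and all three groups share the electrical pulse, mimic dose and cisplatin exposure. Any modest extra stress would tend to lengthen tails, making the rescue look slightly incomplete. It is unlikely to erase the rescue or create a false one.

The expected ranking is therefore miR-638 alone highest, with miR-638 plus Flag-SMC1A about equal to the control mimic. The construct lacks the binding region and escapes repression, and since SMC1A loss is the sole cause of the extra breaks, restoring it removes them. The western should mirror this, showing low SMC1A only with miR-638 alone. I'll compare groups using the three experiment means as replicates.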